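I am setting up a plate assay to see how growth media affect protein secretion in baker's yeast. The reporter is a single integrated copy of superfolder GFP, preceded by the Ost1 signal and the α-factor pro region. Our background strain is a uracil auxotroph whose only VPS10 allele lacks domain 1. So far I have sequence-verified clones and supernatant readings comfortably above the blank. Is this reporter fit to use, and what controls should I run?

Your reporter is suitable, and ordinary controls will do.

The design causes trouble when baker's yeast has intact Vps10. That receptor sends GFP from the Golgi to the vacuole, and it takes a larger toll on your type of fusion than on a direct Ost1 fusion. The pro region offers little in return. It speeds exit from the endoplasmic reticulum, but its main value for this GFP is rescuing posttranslational entry, and Ost1 works cotranslationally. Your receptor lacks domain 1, which this diversion requires, so rebuilding would address a loss you have already prevented.

Run the assay as planned. Include untransformed cells in every medium, bring the supernatants to the same pH, subtract the matching blank and divide by culture density. On a few cultures, use immunoblots to confirm that fluorescence tracks correctly sized GFP and that carboxypeptidase Y remains inside the cells. Those checks matter because experience with these leaders is inconsistent across labs.

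Should you swap reporters, even for another fluorescent protein, reassess yield and processing with Ost1 alone, the hybrid and the full α-factor leader.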